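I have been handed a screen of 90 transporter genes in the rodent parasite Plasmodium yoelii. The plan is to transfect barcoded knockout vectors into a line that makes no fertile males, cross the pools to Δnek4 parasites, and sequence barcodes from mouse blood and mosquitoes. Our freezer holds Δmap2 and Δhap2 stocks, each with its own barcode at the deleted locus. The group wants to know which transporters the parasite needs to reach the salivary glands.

Most people would thaw whichever stock grows well and start screening. But male sterility and healthy blood growth tell me nothing about what a deletion does after fertilization, and every mutant will carry it into the zygote.

I can test this, because each mutant has exactly one background barcode and one target barcode. A neutral background should supply half the reads throughout. In P. berghei crosses to Δnek4, Δmap2 holds that half in blood but runs low and erratic in oocysts and sporozoites, possibly through defective sporozoite development. Δhap2 is the better donor there. The evidence is thin and my species differs, so I need to check for myself.

1. I will start with Δhap2 and take a pilot cross all the way to the glands before scaling up. This matters most.
2. I will collect blood from day 5 after transfection, once selection has removed parasites without a target barcode. Midguts follow about 12 days after feeding, and glands at 21 days, with timing checked for P. yoelii.
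3. For each stage and replicate, I will calculate background reads / (background reads + target reads). If mosquito values sink below 50% or scatter much more than blood values, I will change donors.
4. I will use pools of about 30 mutants and four replicates of about 50 mosquitoes, assuming roughly 20 oocysts each. I will minimize mouse passages and distrust mutants starting under about 1%.
5. I will compare each target's mosquito frequencies with its frequency in the blood those mosquitoes drank, counting only target reads. That prevents a shrinking background from inflating everything, although genetic interactions remain.
6. I will check that known transmission mutants drop out, run the pool in wild-type parasites to expose background interactions in blood, and confirm hits with clones.

I cannot call an unchanged gene dispensable, since the male's intact allele may rescue it. Also, oocysts that copy DNA without making sporozoites will look normal until I sample glands.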